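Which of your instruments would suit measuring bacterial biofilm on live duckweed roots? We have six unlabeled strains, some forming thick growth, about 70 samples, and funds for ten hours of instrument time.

I'd use a fluorescence stereomicroscope or low-power widefield for all 70 samples, then a confocal for a subset, though you'll need to confirm which are available to book. Ten hours allows under nine minutes per sample, too little for confocal throughout.

1. Spend one hour on a pilot with thick, thin and uninoculated roots. Try SYTO 9 at about 5 µM for 15 minutes, since the strains are unlabeled. It also stains plant nuclei, so set the background from uninoculated roots.
2. Use four hours to image everything in brightfield and fluorescence at fixed settings, measuring coverage and coating width at a set distance from the tip.
3. Keep five hours for confocal stacks of two or three roots per strain plus controls, ideally with a 20× water objective. Collect chlorophyll separately, because duckweed roots contain chloroplasts.

Dye and light penetrate thick biofilm poorly, so fluorescence may underestimate your best strains. If optical coherence tomography is available, it is the better choice for those, giving thickness quickly without stain, although it misses thin films. If you only need viable numbers and can sacrifice the roots, bead-vortexing and plating costs no instrument time.

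Stain in staggered batches outside your booking, rinse every root gently and identically, and mount in glass-bottom dishes or with spacers so the biofilm isn't flattened. Thick growth may shear off even with gentle rinsing, so photograph a few roots per strain in their medium and again afterwards. If much is lost, image those strains in place and treat their plate counts as minimums. Analyze afterwards in Fiji.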